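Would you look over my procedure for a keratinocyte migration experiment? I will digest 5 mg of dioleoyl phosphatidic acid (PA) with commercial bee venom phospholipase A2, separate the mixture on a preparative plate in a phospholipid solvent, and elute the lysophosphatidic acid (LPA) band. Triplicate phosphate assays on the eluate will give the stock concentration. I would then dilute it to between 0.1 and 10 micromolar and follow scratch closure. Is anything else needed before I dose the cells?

Your procedure will do as written. The concern with this reaction arises when someone applies the unfractionated digest to cells, or assumes that every mole of PA consumed is a mole of LPA gained. With fluorescent ether-linked PA, the mixture can include a product that behaves as monoglyceride on TLC, and such a product would make both shortcuts misleading.

You, however, are isolating the LPA and measuring what you recover. In your solvent, monoglyceride and fatty acid travel near the front, well away from the band you will scrape. Any material lost to a side reaction, or left on the silica, is gone before you take samples for phosphate, so it cannot inflate your concentration. A separate pilot digest would not change what you do next.

Each LPA molecule contains one phosphate, so divide the mean blank-corrected nanomoles of phosphate by the microlitres of stock assayed to get the concentration in millimolar. Make your dilution series from that value and start the migration experiment.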